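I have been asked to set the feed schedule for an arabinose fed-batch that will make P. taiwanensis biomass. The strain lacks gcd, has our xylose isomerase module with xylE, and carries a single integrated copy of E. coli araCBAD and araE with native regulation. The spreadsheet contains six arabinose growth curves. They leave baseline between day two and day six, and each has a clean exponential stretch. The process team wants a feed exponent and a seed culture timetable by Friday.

Normally I would average the slopes of ln(OD) against time and set the feed exponent safely below that rate, but these slopes may belong to six different mutant populations. With starts scattered over days, a fresh seed vial could miss any timetable I write.

The strain has to be settled first. In this host, araE can impair arabinose growth even in single copy, whereas araCBAD alone can support good growth. More transport could make matters worse.

I'll retest colonies from separate late cultures and sequence their cassettes, looking for repeated stops or frameshifts. Then I'll rebuild from the unevolved parent without araE or its promoter. Since experience elsewhere is mixed, I'll compare independent clones of both designs on arabinose and glucose for up to a week. If the rebuild matches the fast isolates in both lag and rate, its numbers go into the schedule.

Friday's answer will be provisional. Fed-batch sugar levels are low, so I must also check growth there, and try graded, weak transporter expression only if the minimal cassette falls short.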